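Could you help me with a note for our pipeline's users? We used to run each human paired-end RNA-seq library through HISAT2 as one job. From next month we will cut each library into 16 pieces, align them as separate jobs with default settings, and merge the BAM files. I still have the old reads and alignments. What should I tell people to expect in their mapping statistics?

Tell them to expect roughly a tenth fewer secondary alignments, 1–2% more unique reads, and an alignment rate up by under 0.1 percentage point. HISAT2 reuses splice sites from earlier reads, and these seem mainly to add alternative placements rather than break ties. Each piece learns fewer sites, so some multimapped reads will look unique. Do not advertise this as improved accuracy.

The evidence is narrow and the mechanism is inferred, so first realign one old library in 16 pieces. For both counts, report 100 × (merged − unsplit) / unsplit.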